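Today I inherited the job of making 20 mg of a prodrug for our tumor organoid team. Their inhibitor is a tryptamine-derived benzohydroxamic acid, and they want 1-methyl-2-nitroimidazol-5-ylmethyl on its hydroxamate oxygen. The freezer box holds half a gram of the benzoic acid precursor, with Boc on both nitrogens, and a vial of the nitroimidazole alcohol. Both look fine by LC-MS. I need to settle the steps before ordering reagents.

Most people would go through N-hydroxyphthalimide to the alkoxyamine and couple that, since it leaves no doubt about the linkage. But this nitroimidazole's alkoxyamine falls apart, and I have no grounds to think working cold or fast would save it. I'll install the mask on the finished hydroxamic acid.

Should N-alkylation put me off? No, both competing nitrogens already carry Boc, and O-alkylation should give something like 70–85%. That expectation comes from cinnamic chemistry, so my benzoic substrate gets a test reaction.

First I need CDI, 1.5 equivalents in dry THF for an hour, then 2 equivalents of hydroxylamine hydrochloride for 18 hours. I'll make the nitroimidazolylmethyl chloride in the hood, as it is a strong alkylator.

Next come 1.05 equivalents of NaH in dry DMF, 20 minutes at −5 °C, 1.05 equivalents of chloride, and 18 hours at room temperature. I'll stay small and avoid all heating, because NaH/DMF can run away. I want +139 Da, and +278 means cutting back both reagents. Once carbon NMR confirms oxygen attachment, I'll deprotect with TFA/triisopropylsilane and purify.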